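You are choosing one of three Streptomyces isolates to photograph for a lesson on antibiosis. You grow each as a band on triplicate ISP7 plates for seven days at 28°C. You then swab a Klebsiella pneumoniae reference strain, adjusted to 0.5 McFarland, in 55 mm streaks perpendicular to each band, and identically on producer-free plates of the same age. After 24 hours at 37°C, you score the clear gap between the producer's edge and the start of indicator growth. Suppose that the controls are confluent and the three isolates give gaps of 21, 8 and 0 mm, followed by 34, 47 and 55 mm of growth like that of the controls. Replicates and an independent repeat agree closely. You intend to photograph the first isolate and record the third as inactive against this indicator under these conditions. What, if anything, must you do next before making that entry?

A gap of zero tells me that Klebsiella grew right up to the third isolate, but that number alone says nothing about the rest of the streak. Thin growth or clearing farther out would make the word inactive misleading. Here, all 55 mm grew like the controls. The other measurements are complete too, since 21 plus 34 and 8 plus 47 both make 55. No stretch of any streak is unaccounted for.

Could the assay have been unable to show inhibition? An overly heavy inoculum can overwhelm a weak antibiotic, but mine was standardised, and the same procedure revealed both a large gap and a modest one. Conversely, week-old ISP7 might support Klebsiella poorly and create false gaps, but producer-free plates of the same age gave confluent growth. A skipped patch of swabbing or one odd plate would not recur so closely across triplicates and an independent repeat.

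The third isolate might well make an antibiotic on another medium, after longer growth or against a more susceptible organism. Streptomyces metabolism depends strongly on culture conditions, and the outer membrane of Klebsiella excludes many compounds. My entry is already limited to this indicator under these conditions, however, so finding activity elsewhere would not contradict it. Further screening would take at least another week to answer a question I have not posed.

As for the first isolate, a cross-streak does not identify what stops the indicator, and local nutrient depletion or a pH change could contribute. A reproducible 21 mm clear gap, when another Streptomyces on the same medium permits growth to its edge, fits a diffusible inhibitor well. That is enough for a classroom illustration in which I name no compound.

I am confident that the observations support the entry as worded, and nothing more needs doing first. I would record the third isolate as inactive against this indicator under these conditions and photograph the first.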